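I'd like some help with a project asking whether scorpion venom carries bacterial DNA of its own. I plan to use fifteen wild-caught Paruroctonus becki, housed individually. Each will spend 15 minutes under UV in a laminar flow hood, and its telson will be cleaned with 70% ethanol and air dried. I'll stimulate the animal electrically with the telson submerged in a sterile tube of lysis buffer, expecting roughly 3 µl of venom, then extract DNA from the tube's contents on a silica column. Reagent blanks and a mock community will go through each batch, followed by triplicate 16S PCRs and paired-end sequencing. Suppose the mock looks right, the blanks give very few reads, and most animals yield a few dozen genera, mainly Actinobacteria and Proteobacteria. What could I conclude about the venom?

You could conclude that your samples contain bacterial DNA, but not that it came from the venom. The telson sits in lysis buffer during collection, so you are extracting its surface too. Ethanol kills bacteria without reliably removing their DNA, and UV misses shaded crevices and bristle bases. That residue could easily outweigh the DNA in 3 µl of venom, and Actinobacteria and Proteobacteria are just what you would expect on a soil animal's cuticle. Your blanks never touch the scorpion, so they cannot exclude this. Collect venom from the sting tip into a sterile capillary, and compare it with an unstimulated telson dip from each animal, looking for taxa consistently enriched in venom.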